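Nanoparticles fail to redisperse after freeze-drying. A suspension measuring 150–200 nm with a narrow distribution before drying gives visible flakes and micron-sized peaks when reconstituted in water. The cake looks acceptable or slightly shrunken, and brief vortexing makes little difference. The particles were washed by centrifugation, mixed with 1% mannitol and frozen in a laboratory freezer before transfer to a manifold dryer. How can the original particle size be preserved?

Replace the mannitol with trehalose or sucrose, starting at 5 to 10% w/v. The likeliest problem is inadequate protection during freezing: 1% is low, and mannitol tends to crystallise, leaving the particles crowded together even when the cake looks good. Trehalose and sucrose form a glass that keeps them apart. Aim for at least 5 to 10 times the particle mass in sugar, fill to no more than 1 cm deep, and freeze in liquid nitrogen or a dry ice bath.

The next suspect is washing, which strips stabiliser and compacts the particles. Use the gentlest spin that recovers them, or switch to dialysis, and resuspend in a little of the original stabiliser or 0.1 to 0.5% poloxamer 188. Avoid saline and phosphate buffer, since salts concentrate on freezing and the pH can shift.

Partial thawing or collapse may also contribute, particularly in the shrunken cakes. Transfer the samples thoroughly frozen to a dryer with a cold condenser, and get the pressure to about 0.1 mbar or below promptly. These sugars need the product to stay below roughly −32 °C during primary drying, so insulate the containers and allow about 48 hours. If they still collapse, use a shelf dryer, holding the product near −35 °C before finishing at 20 to 25 °C.

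To find the damaging step quickly, measure size after washing, after one freeze and thaw, and after drying. Screen 5% and 10% of each sugar against your mannitol control by freezing and thawing first, which takes an afternoon, and dry only those that stay within about 20% of the starting size.

Seal the cakes promptly against moisture. Reconstitute with the original volume of water, wait ten minutes and swirl, then dilute before sizing, because sugar viscosity inflates DLS readings. A minute of bath sonication may break up loose clusters, but fused particles will not recover. If drying still fails, store frozen aliquots of the best formulation.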